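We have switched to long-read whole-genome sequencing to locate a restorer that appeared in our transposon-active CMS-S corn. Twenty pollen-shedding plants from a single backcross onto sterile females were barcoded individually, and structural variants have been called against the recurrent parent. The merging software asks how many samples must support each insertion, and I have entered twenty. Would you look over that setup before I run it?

Enter seventeen. Your cross admits only restored pollen, and new mutations in many genes can supply it, so a shedding plant may carry another restorer altogether. Long reads cannot find an insertion that was never inherited.

Assuming 5% independent exceptions, twenty loses your target nearly two times in three, while seventeen keeps it about 98% of the time. That rate is uncertain, so check it in further progeny.

Retain imperfect matches alongside perfect ones. Confirm missing insertions by PCR and test those plants for allelism. Plants with nonallelic restorers should not disqualify a candidate.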